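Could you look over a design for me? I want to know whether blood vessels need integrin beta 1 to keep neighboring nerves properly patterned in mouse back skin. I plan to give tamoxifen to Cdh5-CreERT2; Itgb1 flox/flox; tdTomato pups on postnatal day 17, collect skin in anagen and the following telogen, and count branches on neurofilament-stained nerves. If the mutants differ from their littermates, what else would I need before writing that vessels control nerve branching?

You would need to separate the vessels from the nerves' own sheaths. In back skin induced at day 17, your driver recombines in perineurial cells as well as endothelium, because they also express Cdh5. A littermate comparison cannot tell you which deletion changed the nerves.

1. Describe any branching difference as a result of losing Itgb1 in "Cdh5-expressing cells".

2. Find out which cells express and lose the gene, since this decides the rest of the project. Sort tdTomato-positive cells from mutants and from induced reporter mice with intact Itgb1. Expect about one in seven to be perineurial. Identify these as Pecam1-negative cells expressing Krt19, Slc2a1, Itgb4 and Perp, then assess Itgb1 expression in controls and its loss in mutants. Do the same for any labeled Schwann and mural cells, which express Cdh5 weakly.

3. Add CD31 to your staining. Sheaths are tubular and carry VE-cadherin, so they can pass for vessels, but they lack CD31.

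4. If the perineurium expresses and loses Itgb1, one way to test its contribution is Krt19-CreERT, which spares skin vessels. Include a reporter, give 200 µg/g tamoxifen on day 17, and compare branches per labeled nerve with hair-cycle-matched controls on days 32 and 49. Inspect follicle shape and cycling, because this driver targets follicles too. Its labeling is sparse, so unchanged nerves would not clear the sheath or establish a vascular cause.

5. Let the sorted cells determine what your vascular claim requires. If the labeled non-endothelial cells do not express Itgb1, or demonstrably retain it, credit the endothelium. If any express and lose it, reproduce the phenotype with an endothelial driver verified to spare them before you write that vessels control branching.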